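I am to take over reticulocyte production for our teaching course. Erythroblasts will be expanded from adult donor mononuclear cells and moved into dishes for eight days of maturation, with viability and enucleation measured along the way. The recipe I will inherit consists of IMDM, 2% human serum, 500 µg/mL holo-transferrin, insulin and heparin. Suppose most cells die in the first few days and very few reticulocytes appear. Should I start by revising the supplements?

My first thought is the basal medium. With these cells, properly supplemented IMDM gives about a quarter enucleated on day 8, while human plasma-like medium (HPLM) gives over half, and more cells. If I had living cultures with a complete recipe and disappointing enucleation, I would compare the bases before adjusting anything else.

Reading the ingredients again, though, I see no erythropoietin (EPO). Erythroblasts need it at the start of maturation, and that is just as true in HPLM. Changing the base would leave the same gap, and comparing two dying cultures would tell me little. Revising the supplements is the right first move.

I'll add 3 U/mL EPO from the day the cells enter maturation medium and keep the serum and transferrin. I'll refresh on days 3 and 6. Viable counts on day 3 will show whether survival has recovered, and on day 8 I'll multiply cell count by enucleated fraction to get the yield. The first run will stay in IMDM, with EPO added.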